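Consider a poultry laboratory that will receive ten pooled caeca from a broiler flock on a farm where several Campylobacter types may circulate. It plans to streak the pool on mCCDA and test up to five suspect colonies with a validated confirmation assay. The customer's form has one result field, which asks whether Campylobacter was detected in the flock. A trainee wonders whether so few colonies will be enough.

Picked colonies show that an organism was present in a sample, but they need not reflect the proportions of the types within it. The three questions below apply that distinction.

**Question 1. When does relying on a small set of colonies lead to a wrong answer?**

It misleads when the colonies are used to describe a mixture. In chicken caecal samples holding several Campylobacter types, even dozens of picks often miss abundant ones that grow on the plate. The single type recovered can account for as little as a fifth of the reads from direct sequencing. A claim about the dominant type, or about colonisation by just one, therefore calls for deep sequencing of the sample itself, with a whole-plate sweep to show what grows.

**Question 2. Does that affect the result this customer wants?**

No. The form asks only whether Campylobacter was detected. One confirmed colony establishes presence, whether it belongs to the commonest type or to a minor one. Finding three more types, or learning that the isolate was in the minority, would leave the entry unchanged. Sequencing the pool or the full plate would add cost without altering a positive report.

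**Question 3. How should the laboratory carry out and report the test?**

It should mix the pooled contents, streak them on mCCDA and incubate microaerobically at 41.5 °C for about 44 hours, alongside its usual controls. It should then subculture a suspect colony on non-selective blood agar and apply the confirmation assay. If that colony is negative, it should test further suspect colonies, up to the planned five. If there are no suspect colonies, or none is confirmed, the result is "not detected" in the submitted sample. The report needs no statement about the number or ranking of types.

The trainee should follow the existing procedure and, with valid controls, report the flock as Campylobacter-positive as soon as one colony is confirmed.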